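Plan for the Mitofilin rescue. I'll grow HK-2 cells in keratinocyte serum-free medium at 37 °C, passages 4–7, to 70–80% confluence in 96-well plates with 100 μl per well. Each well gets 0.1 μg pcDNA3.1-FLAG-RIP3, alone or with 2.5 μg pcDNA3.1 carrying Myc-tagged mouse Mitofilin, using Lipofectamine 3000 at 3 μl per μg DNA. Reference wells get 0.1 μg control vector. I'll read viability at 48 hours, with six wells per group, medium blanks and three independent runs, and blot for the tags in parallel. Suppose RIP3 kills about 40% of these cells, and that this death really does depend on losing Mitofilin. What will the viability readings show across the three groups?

The reference wells should read 100% and RIP3 alone about 60%, but the RIP3 plus Mitofilin wells will probably read lowest, possibly close to the medium blanks. The rescue will appear to fail even though the hypothesis is correct.

The reason is the transfection dose. The first two groups receive 0.1 μg DNA and 0.3 μl Lipofectamine, a normal amount for a 96-well plate. The rescue group receives 2.6 μg DNA and 7.8 μl Lipofectamine in the same 100 μl, which is 26 times as much and about what a whole six-well dish well would get. HK-2 cells in serum-free medium are unlikely to tolerate that for 48 hours. Restoring Mitofilin could recover at most the 40 points lost to RIP3, while lipid–DNA toxicity could kill most of the well. The reference does not share this burden, so normalising cannot correct it. Replicates will reproduce the damage, and tag blots will only confirm expression in whatever cells survive.

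I need to change the doses before running this. I'll hold total DNA at about 0.1–0.2 μg per well with identical lipid throughout, for example 0.1 μg RIP3 plus 0.1 μg of either Mitofilin or empty vector. I'll include matched vector-only and Mitofilin-plus-vector wells, and confirm that RIP3 still kills at this load. Under those conditions, real rescue should lift viability from about 60% towards the reference.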